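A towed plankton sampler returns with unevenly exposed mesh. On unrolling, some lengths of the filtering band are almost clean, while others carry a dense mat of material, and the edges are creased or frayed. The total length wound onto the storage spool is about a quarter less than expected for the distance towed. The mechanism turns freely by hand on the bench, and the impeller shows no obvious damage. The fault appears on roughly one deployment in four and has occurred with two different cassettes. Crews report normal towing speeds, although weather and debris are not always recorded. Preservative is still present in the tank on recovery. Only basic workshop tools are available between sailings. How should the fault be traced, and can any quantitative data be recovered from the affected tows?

The mesh is probably advancing intermittently under load, with dense mats marking stalls and clean lengths marking sudden advances. Since two cassettes are affected, start with the shared drive: look for a slipping gear, sheared pin, worn coupling or poor cassette seating. Draw a paint line across each hub and shaft, load wet mesh, and turn the impeller shaft through several metres of advance while lightly braking the spool. Displaced marks reveal slip, and teeth riding over each other call for reseating or replacement.

Next suspect mesh running sideways and jamming, which would explain the fraying. Check roller alignment, burrs, mesh width and take-up tension, then smooth and adjust as needed. If the bench run is faultless, temporary impeller fouling or surfacing in rough weather becomes likelier. Log sea state, debris and cable length, and swap sampler bodies if possible. Pencil the mesh at the tunnel before and after every tow.

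Some data are recoverable, but position along the band no longer maps reliably to distance. Photograph and measure it before cutting, then count the whole band, or subsample dense and sparse lengths separately and weight by area. Divide by the volume estimated from distance towed to get a flagged tow average, probably low because of clogging. Do not simply rescale for the missing quarter. Where material was lost, report presence only.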